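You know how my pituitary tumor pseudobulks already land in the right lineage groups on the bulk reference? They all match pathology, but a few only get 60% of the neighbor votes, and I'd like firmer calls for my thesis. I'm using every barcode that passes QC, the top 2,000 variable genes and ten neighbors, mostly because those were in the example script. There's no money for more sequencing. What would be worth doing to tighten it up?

I'd restrict the pseudobulks to tumor nuclei first, then change the gene list. Your calls already match pathology, and six votes out of ten may just reflect a small reference group, so this needs only some modest reanalysis.

- Rebuild the pseudobulks from tumor nuclei, removing doublets, ambient-heavy barcodes, stromal and immune cells, and any trapped normal pituitary. Pooling every barcode need not recreate bulk tissue, and normal cells can pull a tumor toward the wrong neighbors. Normal gland matters most because it contributes the competing lineages. This doesn't help in every dataset, so keep the all-nuclei version for comparison and check whether your split tumors have the most normal nuclei.
- Count the reference samples in each lineage. A group with only six members can never win more than 60% of ten votes. Keep the neighbor count below the smallest group's size, and weight votes by distance.
- Replace the variable genes with about 50 to 100 markers per lineage, chosen from the bulk reference alone. Keep those well detected in nuclei, and drop mitochondrial and ribosomal genes, which mostly reflect the preparation.
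- Add Spearman correlation to each lineage centroid as a second method. The gap between the best and second-best match is less sensitive to group size than votes are.

Choose the settings by cross-validation on the reference, selecting markers within each fold, and then apply them once to your tumors. Tuning until your own votes rise would be hard to defend to an examiner. To show stability, resample nuclei and marker genes about 200 times and record how often each call holds.

If a tumor stays split, look at where the other votes go and check POU1F1, TBX19, NR5A1 and GATA3 in its nuclei. A small separate population with mixed lineages suggests normal gland, while coexpression throughout the tumor suggests a real intermediate. Some somatotroph tumors express both PIT1 and SF1, for example, and silent corticotroph tumors can share features with gonadotrophs.

For the thesis, report each tumor's call, correlation margin and resampling stability beside its pathology. A 60% vote that gives the same answer in nearly every resample is a defensible call.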